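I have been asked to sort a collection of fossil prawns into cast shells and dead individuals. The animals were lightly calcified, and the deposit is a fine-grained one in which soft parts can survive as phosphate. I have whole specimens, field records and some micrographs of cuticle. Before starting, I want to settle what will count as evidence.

A moulting animal takes its muscle with it, so muscle identifies a carcass. The reverse holds only if these beds routinely preserved muscle in similar specimens, which makes that my first question.

Next comes a search of each body under white light and 365 nm ultraviolet. Both tissues luminesce, so I must verify emptiness spectrally. That means sampling several patches of about one square millimetre through a 410 nm long-pass filter, scaling each spectrum to a maximum of one, and matching it against both tissues from the deposit.

Where exposure is good and the expected muscle is absent, I can record a moult. Loss of just the carapace from an otherwise articulated body strengthens that call, given still water and rapid burial. Doubtful cases remain unassigned, and I will note my grounds throughout.

Could the micrographs settle the doubtful ones? They could not, even provisionally. Despite the lobster-based expectation, thin prawn cuticle can be shed with its innermost laminae intact. Observations are few, but I can check my species once I have sorted it independently.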